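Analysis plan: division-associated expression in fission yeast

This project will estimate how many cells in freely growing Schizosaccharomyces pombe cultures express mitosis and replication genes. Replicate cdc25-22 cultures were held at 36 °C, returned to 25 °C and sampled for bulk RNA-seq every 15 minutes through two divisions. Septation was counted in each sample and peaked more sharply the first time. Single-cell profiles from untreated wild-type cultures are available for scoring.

A signature centered on the sharpest visible division could capture recovery or growth genes and miss transcripts that peaked earlier. In cold-shocked Dictyostelium, that choice can reverse the signature, and the approach to the second division is the better source. Evidence for this is limited, and yeast may behave differently, so we will determine our windows as follows.

1. We will express each gene as a percentage of its summed normalized expression, retain genes whose maximum exceeds their median by over 1.5 median absolute deviations, and bin them by peak time.

2. We will cluster the wild-type cells separately and identify division and growth markers with AUC above 0.8.

3. Hypergeometric overlaps between markers and bins, against genes measured in both datasets, will decide the windows. The period preceding the second division is our provisional choice. Neither synchrony nor mitotic annotation alone will qualify a window.

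4. We will retain genes that peak in the chosen window and significantly exceed their growth-window expression.

Validation will use independently staged cells, because the clusters helped select the windows.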